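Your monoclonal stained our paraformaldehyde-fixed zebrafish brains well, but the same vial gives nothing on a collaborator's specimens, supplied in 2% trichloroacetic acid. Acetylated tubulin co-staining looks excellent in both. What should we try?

The fixative is the likeliest cause. Trichloroacetic acid (TCA) precipitates and denatures proteins, which can destroy the single epitope a monoclonal recognises. Acetylated tubulin tolerates TCA well, so it shows that antibodies are getting in, but not that your epitope survived.

Ask your collaborator to split one clutch between TCA and 4% paraformaldehyde (2 hours at room temperature or overnight at 4°C), then ship both in PBS. Stain these alongside your own brains. If only the TCA group fails, switch to paraformaldehyde. If both their groups fail, check age, genotype and handling.

For irreplaceable specimens, try a polyclonal or a clone against another epitope, ideally one that works on Western blots. Antigen retrieval and postfixing are unlikely to help, since neither reverses denaturation.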